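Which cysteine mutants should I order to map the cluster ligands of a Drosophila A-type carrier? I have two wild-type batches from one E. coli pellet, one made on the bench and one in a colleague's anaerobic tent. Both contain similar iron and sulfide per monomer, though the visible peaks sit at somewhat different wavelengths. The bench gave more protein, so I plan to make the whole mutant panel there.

A protein can stay loaded while air changes its cluster's type or binding cysteines, so your panel could map an artifact. Spectra come before yield, and yours differ: mutate each conserved cysteine, but purify anaerobically.

The tent isn't automatically safer. Mouse ISCA1, unlike ISCA2, can precipitate anaerobically yet keep its cluster in air. With matching spectra, you would choose by recovery of soluble, loaded protein. If only air worked, you would confirm cluster type independently. Findings vary between labs, so repeat your wild-type comparison first.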